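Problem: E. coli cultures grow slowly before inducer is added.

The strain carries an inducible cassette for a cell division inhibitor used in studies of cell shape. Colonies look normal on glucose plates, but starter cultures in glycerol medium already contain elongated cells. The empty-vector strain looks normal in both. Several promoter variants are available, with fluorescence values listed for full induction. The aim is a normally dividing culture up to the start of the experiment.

Most people would first swap in the variant with the lowest listed output. That may help, but induced strength does not tell you basal activity, since a change that weakens a promoter can also damage its repression. In budding yeast, the truncated GALL promoter is about 50-fold weaker than GAL1 yet leakier in raffinose, probably because it lacks a site needed for full repression. Your bacterial variants need their own ranking.

1. Place each variant, as a verified single copy, ahead of the same fluorescent protein with no degradation tag.
2. Grow to steady state in the glycerol starter medium. Glucose suppresses promoters such as lac and araBAD and can make a leaky one look silent.
3. Subtract the fluorescence of reporter-free cells in matching medium. Divide by the corrected signal of one fully induced reference promoter.
4. Take the lowest-leak variant that still induces adequately.

Count elongated cells in the rebuilt strain before induction and in an uninduced final sample. If they persist, shorten growth in glycerol or add control over the inhibitor's activity.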